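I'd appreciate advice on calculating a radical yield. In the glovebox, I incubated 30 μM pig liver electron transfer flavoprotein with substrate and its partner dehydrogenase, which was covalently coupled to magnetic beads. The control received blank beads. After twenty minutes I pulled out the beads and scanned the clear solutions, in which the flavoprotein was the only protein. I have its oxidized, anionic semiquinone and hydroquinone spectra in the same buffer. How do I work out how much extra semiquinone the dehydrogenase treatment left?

An ordinary spectral fit will answer this. Free-protein references become unreliable when a partner is bound during the scan, because the complex can hold more semiquinone yet absorb less per radical. That situation calls for mixing preformed semiquinone with the partner and counting spins by calibrated electron paramagnetic resonance. Your dehydrogenase left with the beads, so you scanned free flavoprotein, which is exactly what your references describe.

First subtract the buffer blank, and choose a wavelength range that covers the 377 nm and 450 nm regions. Include substrate or product spectra if either absorbs there.

Next, fit each scan as path length times the sum of each reference's extinction coefficient multiplied by its concentration. Keep all three flavin states in the model, since hydroquinone formation can offset the semiquinone's rise.

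Check that the residuals are featureless. Then divide semiquinone by total fitted flavin in each sample, which allows for differences in protein recovery. Subtract the control fraction from the treated fraction, and report that as the extra semiquinone per recovered flavin at the time of scanning.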